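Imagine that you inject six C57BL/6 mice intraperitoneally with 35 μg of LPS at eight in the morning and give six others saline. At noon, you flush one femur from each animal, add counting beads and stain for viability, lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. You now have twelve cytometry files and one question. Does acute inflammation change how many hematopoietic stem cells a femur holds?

Most people would first swap Sca-1 for CD201, knowing that inflammation can induce Sca-1 on progenitors. But by noon, the stem cells have sharply lowered their CD201. If the positive fraction halves, you will announce that half have vanished while they are all still there. So count live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells in both groups, and present CD201 expression as its own result. That population holds steady at four hours, although the evidence is limited, so overlay Sca-1 and c-Kit between groups to check your own mice.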